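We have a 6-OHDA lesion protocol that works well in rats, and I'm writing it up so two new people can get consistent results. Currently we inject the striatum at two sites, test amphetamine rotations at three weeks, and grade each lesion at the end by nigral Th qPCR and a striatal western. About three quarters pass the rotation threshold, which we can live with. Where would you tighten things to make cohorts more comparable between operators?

I'd tighten the final grading first. Nigral Th mRNA varies with expression per surviving neuron, and both your assays depend on who dissects. Use blinded stereological counts of nigral TH neurons, with a Nissl counterstain to catch cells that have merely lost TH, plus striatal TH density, both relative to the intact side. If you need fresh tissue, keep the western with matrix-guided punches and fix the midbrain.

At surgery, toxin handling and placement matter most. State the dose as free base, dissolve in saline with 0.02% ascorbate, keep it cold and dark, and replace it every two to three hours or on any discoloration. Specify strain, sex, weight range, anesthetic and any desipramine. Level bregma and lambda within 0.1 mm if your coordinates assume a flat skull, and define the depth reference. Write down your current infusion rate and dwell time, typically 0.5 µL per minute and five minutes, and check needle flow before each site.

For rotations, fix the amphetamine dose, salt, recording window and threshold in advance, and record every animal's score, including failures.

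Have each newcomer place dye in two or three cadavers, then lesion six to eight rats alongside an experienced operator. Your pass rate is reasonable, so keep the dose and coordinates. Above all, split every experimental group across operators and balance treatments by rotation score.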